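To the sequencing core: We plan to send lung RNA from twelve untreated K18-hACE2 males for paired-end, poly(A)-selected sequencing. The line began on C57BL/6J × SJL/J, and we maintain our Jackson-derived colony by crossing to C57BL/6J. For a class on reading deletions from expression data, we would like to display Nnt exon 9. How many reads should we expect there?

Reply: You are asking us to forecast individual animals from their colony's breeding scheme. Repeated crossing to one strain makes its alleles more likely, but a parent that retains another version still passes it to about half its young.

Exon 9 lies within the C57BL/6J deletion, so the obvious forecast is zero. However, intact Nnt occurs in K18-hACE2, probably left from its mixed origin, and even backcrossed colonies can include carriers. Your class could mistake their reads for contamination.

Each mouse needs its own genotype before you present it as deficient. We will confirm the exon numbering against a full-length transcript, then search the raw reads for exact 31-base matches to exon 9 and the retained exon 2, counting each pair once. Gene totals won't serve, because the deleted allele is still transcribed.

Clear support for both exons means a carrier. Before trusting a zero, we will multiply that mouse's exon 2 count by the exon 9 to exon 2 ratio in similarly prepared carriers, and halve it. The result should comfortably exceed five. Please keep tissue from all twelve for PCR of borderline calls and zygosity.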